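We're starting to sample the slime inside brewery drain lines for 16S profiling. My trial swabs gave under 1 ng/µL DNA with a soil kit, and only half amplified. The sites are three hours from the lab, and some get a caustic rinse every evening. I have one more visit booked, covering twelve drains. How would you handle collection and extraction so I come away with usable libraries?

I'd scrape instead of swabbing, and sample as long after the caustic rinse as possible, ideally just before the next one. Low biomass is your likeliest problem, with PCR inhibition second.

Before the trip, amplify your trial extracts neat and at 1:10, and spike some failures with bacterial DNA that you know works. Rescue by dilution or a failed spike means inhibition, which calls for a cleanup column or about 0.4 µg/µL BSA in the PCR. If only the spiked reactions work, you need more template. Rehearse the whole protocol on a local sink drain.

At each drain, lift the grate and scrape the wet pipe wall at a consistent depth with a sterile spatula, aiming for a pea-sized lump in each of three tubes. Where the film is thin, scrub about 100 cm² with a moistened sponge or several flocked swabs. Check the surface pH, and rinse alkaline samples in sterile PBS if you can pellet them promptly, or use a well-buffered preservative. Record the time since cleaning, change gloves between drains and take two field blanks. Transport on dry ice or in DNA/RNA Shield, though wet ice is fine for three hours if you freeze on arrival.

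Extract about 200 mg with PowerSoil Pro, or PowerBiofilm if the slime is very gelatinous, with thorough bead beating. Put swab heads directly into the bead tube, or squeeze out sponges and pellet the liquid. Elute in 50 µL and measure by Qubit. Use one kit for all twelve drains, include an extraction blank and a mock community, and process just one tube per drain at first.

Judge success by amplification, since less than 1 ng/µL often makes a good library and brewery DNA can be largely yeast. Target V4 with 25 to 30 cycles, because short amplicons tolerate damaged DNA. If a drain still fails, extract its reserve tubes, then pool and concentrate the DNA with magnetic beads.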